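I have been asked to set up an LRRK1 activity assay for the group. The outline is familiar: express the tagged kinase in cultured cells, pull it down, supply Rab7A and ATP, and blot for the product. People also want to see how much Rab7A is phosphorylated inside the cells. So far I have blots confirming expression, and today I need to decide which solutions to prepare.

I have two readouts, and each needs its own detergent choice. My habitual 1% Triton X-100 would put plenty of LRRK1 on the beads, but with little activity, and the recovery blot would never warn me. I will therefore lyse in 0.3% CHAPS and wash without Triton. Like 1% digitonin, CHAPS keeps activity closer to the recombinant level. Both release only around half the Rab7A that Triton does, so my cellular blots can stay in Triton. Since the evidence is slim, I will first check matched pull-downs against recombinant LRRK1.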